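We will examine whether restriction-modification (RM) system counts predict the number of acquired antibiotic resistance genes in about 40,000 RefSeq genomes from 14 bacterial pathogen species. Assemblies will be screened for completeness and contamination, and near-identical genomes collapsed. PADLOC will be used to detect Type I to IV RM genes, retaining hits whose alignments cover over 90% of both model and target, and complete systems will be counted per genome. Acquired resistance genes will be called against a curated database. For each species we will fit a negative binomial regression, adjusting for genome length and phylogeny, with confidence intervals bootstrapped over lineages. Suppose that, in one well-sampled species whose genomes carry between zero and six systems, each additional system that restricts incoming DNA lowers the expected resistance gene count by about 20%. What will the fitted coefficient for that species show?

A 20% reduction per working system corresponds to a rate ratio of 0.80, or a log-link coefficient of about −0.22. How much of this survives depends on how working systems become annotated counts and on what the regression holds constant.

Some annotated systems will be inactive. Requiring complete systems and over 90% coverage in both directions removes most truncations and orphan methyltransferases, although it misses point mutations and silenced genes. If a fraction p of counted systems work, independently of other factors, the ratio per counted system is about 1 − 0.2p. With 80% working, the coefficient is about −0.17, and even with half working it is about −0.11. Erasing the effect would require most intact-looking systems to be inactive, which is unlikely. Conversely, the strict filter will omit some divergent working systems, but omissions mainly add unexplained variation unless they correlate with the retained count.

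Genome length deserves attention because resistance genes arrive on plasmids and islands that lengthen the genome. Adjusting for length therefore absorbs part of the effect of restriction. To absorb nearly all of it, length would have to track resistance gene acquisition closely within lineages. Usually it also varies substantially with prophages, unrelated plasmids and deletions, while resistance cassettes add many genes in little DNA. Partial attenuation is thus more likely than disappearance, and adjustment also helps to control for accessory-rich genomes carrying more of both kinds of gene.

The fitted coefficient should be negative and probably somewhat smaller in magnitude than −0.22, roughly −0.1 to −0.2, or 10–18% fewer resistance genes per annotated system. With counts spanning zero to six across many lineages, its interval should exclude zero. It should be reported as the association per annotated system at a given genome length, with a fit omitting length showing how much that adjustment matters.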